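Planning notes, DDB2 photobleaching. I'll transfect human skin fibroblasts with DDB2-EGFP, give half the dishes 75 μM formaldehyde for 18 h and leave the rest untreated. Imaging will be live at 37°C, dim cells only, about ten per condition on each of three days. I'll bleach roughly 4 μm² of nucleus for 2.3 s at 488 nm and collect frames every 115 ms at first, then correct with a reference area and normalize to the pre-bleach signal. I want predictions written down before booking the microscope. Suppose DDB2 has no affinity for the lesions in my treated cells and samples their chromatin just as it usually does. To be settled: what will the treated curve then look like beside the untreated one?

Formaldehyde is a crosslinker, so it could in principle tether DDB2-EGFP to chromatin and reduce recovery without any lesion recognition. To show up in these curves, that would have to immobilize at least several percent of the nuclear pool at the time of imaging.

The dose makes that unlikely. Fixation with 1% formaldehyde uses about 330 mM, over 4,000 times my 75 μM. Eighteen hours is a long exposure, but even with no losses, concentration multiplied by time is roughly 40 times lower than in a ten-minute fixation. The real gap will be much larger, because cells clear micromolar formaldehyde through glutathione and ADH5, some reacts with the medium, and crosslinks reverse or are removed during the incubation. I expect scattered DNA-protein crosslinks, enough to matter to the cell as damage but involving a negligible share of DDB2.

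Recovery depends on diffusion and on how often and how long DDB2 binds chromatin. If it ignores these lesions and samples chromatin as usual, none of those changes. Both groups have the same bleach area, temperature and selection for dim cells. Some molecules will exchange during the 2.3 s bleach, but that shapes both curves equally.

My prediction is that the treated curve will lie on top of the untreated one, within cell-to-cell scatter. The first post-bleach value, early rise, half-time and plateau should all match, with no extra immobile fraction. After reference correction, both should recover to near the pre-bleach level, as expected for a largely mobile protein. Lesion binding would have given slower recovery or a lower plateau, and I expect neither.

I'll average the ten or so cells per condition within each day, compare the three pairs of daily means, and plot both curves on the same axes. The microscope can be booked as planned.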